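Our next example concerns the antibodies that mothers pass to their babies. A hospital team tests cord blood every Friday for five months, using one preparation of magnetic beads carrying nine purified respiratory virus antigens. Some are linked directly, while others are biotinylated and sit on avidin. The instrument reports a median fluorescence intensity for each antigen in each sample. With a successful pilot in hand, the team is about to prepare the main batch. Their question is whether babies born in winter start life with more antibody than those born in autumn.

That fluorescence is produced when serum antibody binds the bead's protein and a labeled detector binds the antibody. It therefore reflects the protein's condition as well as the baby's blood. If the team simply refrigerates the batch, bead age advances in step with birth date. Unstable antigens, biotinylated ones above all, may read progressively higher or lower, and storage masquerades as season. Because each antigen goes its own way, one normalization factor won't rescue the data.

The remedy is to divide each newly coupled, blocked region into Friday-sized portions and immediately store them at −80°C, away from light. Standard bead storage buffer is enough. Every Friday, they thaw a set, resuspend it, pool it and discard the remainder.

They should also check their own panel, because long-term evidence is thin. After a day, triplicate serum titrations on frozen and unfrozen beads should coincide, and any antigen that disagrees gets coupled fresh in smaller lots. Thereafter, newly thawed control serum, read in its linear range, should stay level for each antigen.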